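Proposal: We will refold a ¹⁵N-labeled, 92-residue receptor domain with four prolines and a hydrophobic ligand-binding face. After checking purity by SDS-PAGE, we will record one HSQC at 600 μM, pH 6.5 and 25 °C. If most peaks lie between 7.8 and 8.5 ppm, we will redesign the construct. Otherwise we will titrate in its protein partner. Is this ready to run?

Review: Not quite, because a material with a greasy surface is being judged at a single high concentration. Such materials can gather into clusters that report poorly, so adding more may reveal less. When soap-like compounds are tested for binding to bacterial lipids, for example, the fluorescence can rise and then sink with dose, probably because mixed clusters dim the probe.

In NMR, the loss comes from slow tumbling. Aggregation broadens the core peaks away and leaves those of flexible segments, so a folded domain can look unfolded. Your gel would normally miss this, and you could abandon a good construct.

Please amend the decision rule. If peaks cluster, count them against the expected 87, then dilute an aliquot to about 20 μM and acquire much longer. Add CHAPS in steps to about 10 mM, at constant pH and temperature. If many dispersed peaks emerge, keep the preparation. Since detergent may impede binding, also add a slight excess of unlabeled domain to ¹⁵N-labeled partner without CHAPS. Watch for fading peaks as well as shifts, and include a nonbinding domain as a control.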